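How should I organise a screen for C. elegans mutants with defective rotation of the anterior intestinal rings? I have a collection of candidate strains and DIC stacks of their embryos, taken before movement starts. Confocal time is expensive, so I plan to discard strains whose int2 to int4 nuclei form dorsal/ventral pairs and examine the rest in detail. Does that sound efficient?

Your hit list could omit some of the strongest mutants. An unrotated ring can have dorsal and ventral nuclei, which makes even netrin pathway mutants look only mildly affected. Careful follow-up cannot recover strains you have already discarded, so put membrane imaging in the first pass.

Cross in an intestinal membrane reporter and a differently coloured general one. Take confocal stacks at about 395–440 minutes, checking that window in wild type, and reslice each ring transversely. Locate the ventral neurons and the hypodermis separating the dorsal muscle quadrants. If the two cells still meet near those midlines, score failure regardless of the nuclei. Score rotation only when both contacts have moved the same way round and the cells are centred dorsally and ventrally.

Include unc-40, which should nearly always fail at int3 and int4, and expect a few incomplete wild types. To catch reversals, track left/right identity from before rotation at roughly eight-minute intervals. You cannot correct the DIC counts mathematically, because their error rate in your strains is unknown.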